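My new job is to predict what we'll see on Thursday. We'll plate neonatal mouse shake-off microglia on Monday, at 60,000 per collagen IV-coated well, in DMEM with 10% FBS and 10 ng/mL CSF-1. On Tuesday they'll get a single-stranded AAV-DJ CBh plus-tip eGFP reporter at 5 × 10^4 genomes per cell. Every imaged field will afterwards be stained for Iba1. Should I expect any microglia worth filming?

People will ask whether green cells might be stray astrocytes, but the Iba1 stain will settle their identity.

My instinct is to predict darkness, since microglia resist AAV and single-stranded genomes are slow. Yet both reasons describe categories, and neither uses the particulars of this plan. A forecast made at that level can miss badly when the outcome depends on exactly which carrier meets which cells, and where.

Our particulars are an engineered capsid and newborn cells in serum. By ignoring them, I would probably err towards pessimism, tell everyone to wait a week, and waste the first four days after plating, when we ought to finish. I might also mistake a suitably dim signal for failure.

What is reported for this combination, though I couldn't have deduced it, is low, even expression within one to two days, good for comet tracking, with no detectable rise in inflammatory markers. The cause is unknown. It comes from a single laboratory and results elsewhere are mixed, so my prediction is faint but usable comets, subject to checking our lot.

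At 10^12 genomes/mL, each well needs 3 µL, and I'll add wells with 1 and 9 µL. I'll also reserve virus-only, untreated and LPS wells for Nos2, Ptgs2 and Il1b qPCR. On Thursday I'll count fluorescent cells, record five-minute movies, and keep the lowest dose that yields discrete tracks, without going higher just for brightness.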